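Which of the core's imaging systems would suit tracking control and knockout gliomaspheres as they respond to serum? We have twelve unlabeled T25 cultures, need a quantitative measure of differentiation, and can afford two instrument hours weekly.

Use the simplest inverted phase-contrast microscope with a camera and a stage that takes T25s. It needs no labels, and twelve flasks should fit into two one-hour sessions weekly.

Take ten random fields per flask, using 4x for spheres or 10x for cell shape, on days 0, 3 and 7, then weekly to week five. Image before feeding and return floating cells. In Fiji, measure early attachment and outgrowth area relative to core area, then floating spheres per field at weeks four to five, treating each flask as one replicate. In some H3K27M lines, controls regrow spheres after flattening and dying back, which can separate them from knockouts that looked similar earlier.

Spreading also reflects adhesion and migration, so harvest the flasks at the end for GFAP and SOX2 qPCR, against a day 0 sample. Keep spheres and attached cells separate, since attached controls can resemble knockouts. An incubator imager such as an Incucyte is better only if the core charges a low flat rate.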